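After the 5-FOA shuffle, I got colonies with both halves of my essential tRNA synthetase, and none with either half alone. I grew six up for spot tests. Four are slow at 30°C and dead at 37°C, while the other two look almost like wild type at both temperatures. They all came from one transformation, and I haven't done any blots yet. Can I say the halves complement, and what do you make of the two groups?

Probably, but hold the claim until you have a blot. My bet is that the four slow, temperature-sensitive isolates show real complementation, while the two healthy ones have an intact gene.

Recombination between your plasmids is the likeliest source, especially if the halves overlap, and would explain why both were needed. Next comes a retained covering plasmid with a mutated URA3, which survives 5-FOA. A suppressor or increased fragment expression is less likely.

1. Run colony PCR across the split site on all six, with the shuffle parent as a positive control. Choose primers outside any overlap, so that only an intact gene gives the expected product. Sequencing its flanks should reveal the source. Failure to grow without uracil won't exclude a mutated covering plasmid.
2. Blot all six with antibodies that detect both halves, including a long exposure, since a little full-length synthetase could support slow growth.
3. Recover the plasmids, sequence them and repeat the shuffle in fresh cells, using independent transformations. If the healthy isolates lack an intact gene, this also separates plasmid changes from chromosomal suppressors.

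If the slow phenotype returns with both fragments and no intact gene or protein, you can say the halves complement, with reduced function. If you find recombination, recode the overlap, or remove it if the halves are stable without it. Freeze all six now, as faster variants will overtake the slow cultures.

Select for both markers whenever you propagate them, including overnights for spot tests. Viability won't hold both plasmids once the gene is rebuilt, and even one night in rich medium can let full-length protein appear. Selection probably works by removing recombinants that lose a marker, so you still need the blot. The spots themselves can go on rich plates.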